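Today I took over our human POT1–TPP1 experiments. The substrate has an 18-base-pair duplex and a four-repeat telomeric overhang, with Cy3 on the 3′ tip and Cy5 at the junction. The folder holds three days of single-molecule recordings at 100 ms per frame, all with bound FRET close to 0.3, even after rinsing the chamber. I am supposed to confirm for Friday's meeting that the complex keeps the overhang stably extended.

Every recording has Cy5 in the same place, at the junction. If the tip swings toward a site farther along the duplex, that dye could barely register it, while one a few base pairs away might show large jumps. More repeats won't settle this. I'll keep Cy3 fixed and compare Cy5 at the junction and roughly four and eight base pairs inside, checking individual traces against each construct's baseline under matching conditions. On Friday I can say only that we detected no close tip-to-junction approach at 100 ms, and that looping remains untested elsewhere.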